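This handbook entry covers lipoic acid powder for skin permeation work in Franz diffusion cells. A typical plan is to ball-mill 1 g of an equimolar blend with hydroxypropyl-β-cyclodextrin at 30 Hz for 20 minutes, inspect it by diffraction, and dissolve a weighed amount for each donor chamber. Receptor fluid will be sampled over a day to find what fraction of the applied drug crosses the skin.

Spray-dry this complex and assay it before loading any chamber. The milled version can look properly complexed yet be around a third low in drug, making permeation per nominal dose appear too small.

1. Dissolve 0.87 g of cyclodextrin in 50 mL of water, followed by 0.13 g of lipoic acid at 40 °C, to give an equimolar feed.
2. Spray at about 4.4 mL/min with the inlet at 120 °C and the outlet near 54 °C. This route loses almost no drug content.
3. Test several portions in 1:1 methanol and water by HPLC (C8, 215 nm), because diffraction cannot confirm the dose. Query results far above 100%.
4. Protect the powder from light, since complexation leaves it vulnerable.

The reason for the milling deficit is unsettled. Heat and stress at impacts might destroy some drug. Intact drug might instead coat the jar and balls, as lipoic acid does stick to the walls when milled alone. Either would lower the applied dose, so use the spray-dried powder and calculate from its verified content.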